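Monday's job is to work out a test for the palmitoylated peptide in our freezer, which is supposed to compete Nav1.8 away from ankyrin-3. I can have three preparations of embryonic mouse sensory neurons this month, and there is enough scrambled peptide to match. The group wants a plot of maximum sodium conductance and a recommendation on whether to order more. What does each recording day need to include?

My first instinct is to dose, wait and patch, but what would I do with two overlapping groups? That is just what a working anchoring disruptor gives in unstimulated embryonic mouse neurons. The deficit, around a third, only becomes visible after cAMP stimulation. I could end up advising against a perfectly good reagent.

So I need 8-Br-cAMP on the bench. The peptide goes on first, at 30 µM for 24 hours. The analog comes last, at 250 µM for 30 minutes at 37°C, right before I go whole-cell. I'll put 500 nM tetrodotoxin in the bath to leave mainly Nav1.8 and measure maximum conductance. Each preparation needs its own scrambled cells, stimulated in the same way and patched on the same date.

I should also watch capacitance, since stimulated, peptide-treated cells can have more of it, and dividing by a larger number would flatter the peptide.

Probably cAMP brings extra channels to the surface that need the anchor to stay there, but my schedule doesn't rest on that. The reorder recommendation will come from the stimulated pair.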